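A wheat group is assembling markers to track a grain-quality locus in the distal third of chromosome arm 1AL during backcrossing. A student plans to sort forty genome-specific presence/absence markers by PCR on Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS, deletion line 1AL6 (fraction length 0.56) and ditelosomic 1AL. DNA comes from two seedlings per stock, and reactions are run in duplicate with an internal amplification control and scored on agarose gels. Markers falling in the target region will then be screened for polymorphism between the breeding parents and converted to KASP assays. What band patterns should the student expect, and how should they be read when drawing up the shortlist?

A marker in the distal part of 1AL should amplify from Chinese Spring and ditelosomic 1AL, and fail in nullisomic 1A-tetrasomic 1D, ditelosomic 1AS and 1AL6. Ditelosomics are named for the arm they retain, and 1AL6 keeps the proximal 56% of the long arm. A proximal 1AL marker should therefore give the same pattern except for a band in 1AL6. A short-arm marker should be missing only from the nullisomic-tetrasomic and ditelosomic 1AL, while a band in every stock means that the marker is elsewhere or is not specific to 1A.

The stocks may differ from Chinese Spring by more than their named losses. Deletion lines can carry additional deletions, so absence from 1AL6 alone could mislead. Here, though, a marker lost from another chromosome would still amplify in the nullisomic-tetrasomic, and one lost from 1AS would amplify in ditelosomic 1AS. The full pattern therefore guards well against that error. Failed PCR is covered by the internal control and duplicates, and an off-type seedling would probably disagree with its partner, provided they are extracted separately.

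The opposite fault also needs considering. Could a stock still carry DNA that it is supposed to have lost? Every seedling would share it, and useful markers would be rejected without any control looking wrong. General principles give no reason to single out 1AL6, but there is experimental evidence that it does amplify some markers lying well beyond its stated breakpoint. How often this happens, and why, remain unsettled.

I must therefore qualify the patterns above. Absence from 1AL6 still supports a distal position, but a band leaves a long-arm marker unplaced, and it should remain a candidate.

I would run the panel with 1AL1 (0.17) and 1AL3 (0.61) added, checking that the losses nest in breakpoint order. A band in 1AL6 with none in 1AL3 breaks that order and reveals retained sequence. Shortlist the confirmed 1AL markers missing from both added lines, whatever 1AL6 shows. Because that bin is slightly wider than the target third, favor those nearest the locus on the reference assembly for parental screening and KASP conversion.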